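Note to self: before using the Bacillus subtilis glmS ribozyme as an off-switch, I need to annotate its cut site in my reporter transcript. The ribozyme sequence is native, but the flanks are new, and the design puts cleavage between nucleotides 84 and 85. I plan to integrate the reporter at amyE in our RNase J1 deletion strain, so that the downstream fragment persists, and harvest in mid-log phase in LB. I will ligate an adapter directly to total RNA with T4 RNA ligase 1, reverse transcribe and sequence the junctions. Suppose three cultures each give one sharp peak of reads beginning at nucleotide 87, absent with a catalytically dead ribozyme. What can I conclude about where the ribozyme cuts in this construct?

A cut between 84 and 85 should leave a downstream fragment beginning at 85, so these reads would be two nucleotides short. Three matching cultures make chance unlikely, and loss of the peak with the dead ribozyme ties it to catalysis. Neither shows that the sequenced end is the one the ribozyme made.

The chemistry matters here. The glmS ribozyme leaves a cyclic phosphate upstream and a 5′ hydroxyl downstream, whereas T4 RNA ligase 1 needs a 5′ monophosphate on the RNA receiving the adapter. The immediate cleavage product is therefore invisible to this protocol, however abundant it is. Anything captured must have gained a phosphate or been cut again.

How long the fragment survives matters too. A very short life would leave little to sequence, but a much longer one gives slow secondary reactions time to act. Deleting RNase J1 removes the main route of decay without removing other nucleases. Trimming of two nucleotides, halted by the folded ribozyme, could leave a sharp, phosphorylated end at 87 that still depends entirely on self-cleavage. Even a small trimmed minority could supply every read.

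Could the new flanks really move the cut? The native core positions the reactive bond, so I would expect misfolding to reduce cleavage rather than shift it neatly, and a shifted cut would still leave an unligatable hydroxyl. Reverse transcriptase stopping early would not produce a proper adapter junction. Ligation bias could distort peak heights, but longer ligation cannot rescue an end lacking phosphate. Too little metabolite in LB would likewise affect the amount cleaved, not the position.

I could conclude only that a ligatable end at 87 depends on ribozyme activity. I would keep 84/85 annotated as the predicted site and treat 87 as a probable processing product. The one check is to split the same RNA and ligate with and without prior T4 polynucleotide kinase and ATP, expecting a peak at 85 to appear with treatment. I am very sure the present method cannot locate the cut directly, and fairly confident the designed site is right, although complete trimming in the cells could still conceal it.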